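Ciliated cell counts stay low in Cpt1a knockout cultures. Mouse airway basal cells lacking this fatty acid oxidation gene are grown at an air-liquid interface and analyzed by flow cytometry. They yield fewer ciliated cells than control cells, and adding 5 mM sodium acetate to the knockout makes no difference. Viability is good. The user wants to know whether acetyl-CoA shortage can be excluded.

Possible cause: The acetate may be imposing its own block. At this concentration, acetate or citrate can suppress airway differentiation despite corrected pH. Feedback on fatty acid oxidation is an unproven explanation. Showing that acetyl-CoA rose would leave the ambiguity intact.

What to do:

1. Before measuring metabolites, grow both genotypes with and without acetate in at least three independent cultures. Match sodium and pH, and keep a day 0 sample.
2. Inspect the acetate-treated controls first. If they resemble the knockout, record the rescue as uninformative.
3. Reduce acetate until controls differentiate normally, repeat the rescue, and then verify acetyl-CoA replenishment. A suitable dose may not exist.
4. In control cells, separately inhibit SLC25A1 and ATP citrate lyase from airlift, and count ciliated cells around day 10. A loss in healthy cultures is consistent with cytosolic shortage.
5. If counts hold, try knockdown or BMS-303141 and confirm that histone acetylation falls, since ACSS2 can compensate. Normal counts despite depletion argue against cytosolic shortage but leave the mitochondrial pool untested.

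Findings vary between laboratories, so verify each effect locally.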